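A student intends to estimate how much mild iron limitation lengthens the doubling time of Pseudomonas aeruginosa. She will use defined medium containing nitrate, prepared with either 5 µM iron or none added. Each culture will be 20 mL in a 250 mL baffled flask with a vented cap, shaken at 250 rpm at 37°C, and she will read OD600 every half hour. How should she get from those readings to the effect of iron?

A hasty answer would reject her low-iron flasks and prescribe an iron-binding protein, which would mix the effects of several metals into her estimate. Following the data from their source shows why that is unnecessary.

1. Growth reflects what cells can build, while starvation transcripts reflect what they sense. The two can part company. In at least one P. aeruginosa strain respiring nitrate anaerobically, iron omission all but stops growth with little induction of PrrF or pvdS, whereas calprotectin in replete medium permits growth and induces both strongly. Findings vary among laboratories, so anyone studying that anaerobic response should compare PrrF under both treatments.

2. Her medium contains nitrate, but shallow cultures shaken in vented, baffled flasks are well supplied with oxygen at low density. With air, the near-arrest is missing or far milder. She can therefore expect a measurable growth rate, which is the very quantity she wants.

3. If she inoculates triplicate acid-washed flasks of each medium from one washed preculture, added iron is the only systematic difference between them.

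4. During exponential growth, biomass follows dX/dt = µX, so X(t) = X(0)exp(µt).

5. Within the photometer's linear range, blank-corrected OD600 is proportional to X. Taking logarithms gives ln OD(t) = ln OD(0) + µt. The slope of the straight portion is therefore µ for that flask.

6. Doubling requires exp(µT) = 2, so the doubling time is T = ln(2)/µ.

7. Dividing one doubling time by the other cancels ln(2), leaving T(omitted)/T(replete) = µ(replete)/µ(omitted). Uncertainty comes from the spread among flasks, because successive readings of one flask are not independent replicates.

She should omit iron as planned, fit each flask separately, and report the ratio of mean doubling times with its confidence interval.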